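A microbiologist following bacteria by their heat output would naturally assume that an additive is harmless if the growth rate stays normal. Yet that rate combines the cells' top speed with their apparent affinity for nutrients. One can rise as the other falls, and the disturbance appears only when they are estimated separately. More generally, a composite quantity can be stable while its ingredients change sharply.

**Exercise.**

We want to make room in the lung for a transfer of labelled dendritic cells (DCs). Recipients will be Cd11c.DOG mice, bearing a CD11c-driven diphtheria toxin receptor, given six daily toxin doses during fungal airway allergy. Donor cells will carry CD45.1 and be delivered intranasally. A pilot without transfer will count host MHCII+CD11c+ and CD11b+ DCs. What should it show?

**Solution.** These counts are composites too, so gains in one constituent will be subtracted from losses in another. Conventional DCs take the place of the falling affinity, and CD64+ inflammatory DCs that of the rising top speed. The size of their rise is a particular fact about this model: it can make up the whole deficit. The pilot should thus show little or no decline in either total, and we might abandon recipients whose conventional DCs are well depleted.

The pilot must measure subsets to tell whether depletion has worked. Add XCR1, Mgl2, CD64 and CD26, and obtain absolute counts against equally challenged, toxin-treated wild types. Expect fewer XCR1+ cDC1s and CD26-high Mgl2+ cDC2s, with more CD26-low CD64+ DCs. Judge depletion on the first two, and describe the recipients as having altered DC composition.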